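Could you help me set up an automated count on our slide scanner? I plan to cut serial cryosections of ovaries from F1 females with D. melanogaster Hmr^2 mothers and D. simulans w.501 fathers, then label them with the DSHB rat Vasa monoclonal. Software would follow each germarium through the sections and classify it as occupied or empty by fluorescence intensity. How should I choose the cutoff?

Most people would begin by tuning the cutoff on brightly stained egg chambers. Here that gives false confidence, because the monoclonal stains older hybrid chambers but misses germ cells from the germarium through stage 3. Your software would classify occupied germaria as empty, just as a person at a microscope would. Change the primary antibody to one that recognizes Vasa from both species, and confirm that it labels germaria in sections from each parent. Then set the exposure and cutoff on hybrid germaria stained with it, and run the scan.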